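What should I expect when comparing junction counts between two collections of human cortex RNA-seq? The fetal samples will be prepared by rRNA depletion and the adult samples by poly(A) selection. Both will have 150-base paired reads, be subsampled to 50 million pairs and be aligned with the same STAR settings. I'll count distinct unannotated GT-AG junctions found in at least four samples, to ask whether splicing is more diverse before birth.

Best answer: People will ask about sequencing depth, but your subsampling already equalises the number of reads.

What remains unequal is how much repetitive material each group feeds to the software. An algorithm that picks the highest score will sometimes stitch together two similar regions when one continuous, slightly mismatched region is the truth. Give it more such material and it makes more stitches, even with identical settings.

Depleted libraries keep much more intronic RNA, and with it more reads from neighbouring repeats, which STAR can join through nonexistent introns. Expect about 6–8% of spliced alignments to be suspect with depletion, and around 1% with poly(A) selection. Your fetal group will therefore probably look more diverse whether or not development has anything to do with it. Those percentages describe alignments, so they can't tell you what share of your distinct junctions is false.

Repeat-induced junctions can carry GT-AG and turn up in every sample, so your criteria won't exclude them. Before counting, pass each alignment file through EASTR, which flags junctions by the similarity of their two flanks and the genomic copy number of those sequences. Remove the supporting alignments, report the flagged fraction for each group, and recount distinct junctions. Only the excess that remains is a candidate for biology, and because preparation still coincides with age, confirm it in samples prepared the same way.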